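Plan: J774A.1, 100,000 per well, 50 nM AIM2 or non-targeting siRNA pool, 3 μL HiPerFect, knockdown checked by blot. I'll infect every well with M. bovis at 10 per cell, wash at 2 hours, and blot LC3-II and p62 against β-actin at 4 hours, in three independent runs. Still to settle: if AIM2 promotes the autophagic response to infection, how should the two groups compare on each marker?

I start from what the markers do. Autophagy converts LC3-I to LC3-II and delivers p62 to lysosomes, so removing something that promotes it should reduce lipidation and spare p62. Could anything else in these wells reverse that?

HiPerFect is a cationic lipid reagent that can itself disturb endosomes and raise LC3-II, while siRNA can provoke interferon, which induces AIM2. But both groups receive the same lipid and RNA doses, along with the same washes and medium changes. To reverse the comparison, one pool would have to be much more stimulatory than the other, which is unlikely, and the knockdown blot will show whether AIM2 stays low.

The bacteria also do more than provide cargo. They stimulate p62 transcription through innate receptors and can slow its clearance, so p62 may rise even while autophagy is active. With an equal inoculum, that pressure is largely shared. At four hours I would expect it to blur the p62 difference more readily than invert it.

Then there is the knockdown itself. J774A.1 cells have a working AIM2 inflammasome, so losing AIM2 could spare cells from pyroptosis and change which ones remain for lysis. That would take substantial, unequal cell loss, which I doubt this early, and actin normalisation handles modest differences in yield.

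So if AIM2 promotes the response, I expect the AIM2 siRNA group to show lower LC3-II/actin and higher p62/actin than the non-targeting group, with p62 probably the less distinct change. That pairing is informative because a simple clearance block would tend to raise both. Uninfected wells for each siRNA would show how much of the difference is specific to infection, and paired bafilomycin wells would confirm reduced flux, but the predicted directions stand.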